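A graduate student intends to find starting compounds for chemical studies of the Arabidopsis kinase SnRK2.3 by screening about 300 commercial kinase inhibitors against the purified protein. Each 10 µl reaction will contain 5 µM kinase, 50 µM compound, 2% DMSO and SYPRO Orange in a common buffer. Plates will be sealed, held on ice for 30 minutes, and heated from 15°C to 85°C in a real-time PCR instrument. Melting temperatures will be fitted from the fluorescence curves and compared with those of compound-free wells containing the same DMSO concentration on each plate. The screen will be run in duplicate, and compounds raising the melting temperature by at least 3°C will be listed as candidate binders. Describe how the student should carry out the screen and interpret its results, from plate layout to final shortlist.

Ligands that bind the folded kinase raise its melting temperature. The student should distribute DMSO controls across each plate, include protein-free blanks, and reposition compounds in the duplicate. After sealing, spinning and incubating, the plates are heated at about 1°C per minute. Each fitted midpoint is compared with that plate's control mean.

Could dye interference or general stabilization mislead? At 50 µM, compounds are far too dilute to stabilize proteins as osmolytes do. Simple quenching changes curve height rather than midpoint, and distorted curves are visible during fitting. An occasional false hit is tolerable among starting candidates.

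Compounds giving clean transitions and shifts of at least 3°C in both runs, ranked by mean shift, form the shortlist of candidate SnRK2.3 binders.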